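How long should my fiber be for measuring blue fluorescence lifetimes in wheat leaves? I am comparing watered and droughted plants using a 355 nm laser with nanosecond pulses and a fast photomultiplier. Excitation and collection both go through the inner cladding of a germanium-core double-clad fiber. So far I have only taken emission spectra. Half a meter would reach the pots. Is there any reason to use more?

Yes, start with about 1.6 m. Your fiber gives off blue light too, so a filter won't isolate the leaf. You might expect more fiber to mean much more glow, but most comes as one quick burst from the laser end. The leaf's light shows up after the out-and-back journey, around 16 ns later, versus just 5 ns with half a meter. Calculate lifetimes from the second pulse only, gating from the gap before it. The evidence is from dyes and artery on one rig, so test that plain water gives nothing above baseline there.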